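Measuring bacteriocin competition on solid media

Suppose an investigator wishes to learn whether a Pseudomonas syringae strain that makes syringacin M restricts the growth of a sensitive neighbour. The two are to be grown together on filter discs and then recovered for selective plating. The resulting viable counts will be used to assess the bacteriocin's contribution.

Include drying and regrowth by default. In the pair for which the effect is established, DC3000 and pv. lachrymans-8, this reveals suppression that undried or SOS-induced cultures can miss. Grow 1:1 mixtures for 16 hours, dry the discs off the agar for 4 hours at 32.5% relative humidity, and return them to fresh plates until 48 hours after spotting. Drying probably releases the protein, although it may chiefly concentrate it or weaken the target. Retain undried controls, and always measure suppression against an identically treated mixture containing the bacteriocin deletion mutant.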